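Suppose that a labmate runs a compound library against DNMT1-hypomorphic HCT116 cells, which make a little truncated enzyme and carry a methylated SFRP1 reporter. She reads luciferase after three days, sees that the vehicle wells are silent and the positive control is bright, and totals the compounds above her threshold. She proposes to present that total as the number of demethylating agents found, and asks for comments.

Bisulfite-sequence the promoter for each hit beside vehicle, and count only compounds that lower methylation. In this line, inhibiting EZH2, EED or class I HDACs can by itself increase the signal around tenfold or more without demethylation, however silent the baseline, so her total risks being inflated. To gauge that sensitivity, she should measure expression in her line and the less responsive parental cells after 72 hours of vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine. Until the sequencing is back, she should present her hits as reporter activators.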